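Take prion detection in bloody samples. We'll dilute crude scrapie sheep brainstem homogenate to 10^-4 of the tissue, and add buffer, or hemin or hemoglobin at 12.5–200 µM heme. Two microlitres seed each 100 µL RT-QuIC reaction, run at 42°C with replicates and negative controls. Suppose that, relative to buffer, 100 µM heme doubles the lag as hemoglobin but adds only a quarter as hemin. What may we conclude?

I'll start with what reaches the well. Fiftyfold dilution turns 100 µM heme into 2 µM. That absorbs too little of the thioflavin T light to plausibly double a lag, and the tiny amount of brain contributes negligible heme of its own.

Hemoglobin also brings globin, roughly 30 µg/mL in the well, against typically 100 µg/mL of recombinant prion protein. That is enough protein to interact with seeds, substrate or plate surfaces, so matching heme does not isolate heme's effect.

Hemin has its own complications. It stacks into aggregates and sticks to plastic and lipid, so its available concentration may be below the nominal one. The dilute homogenate has too little lipid to capture most of it, and any alkali or DMSO from the stock is heavily diluted. These points limit a mechanistic interpretation, but leave the practical comparison intact.

I would conclude that, at equal added heme, hemoglobin delays this scrapie-seeded reaction more than hemin does, adding about four times as much lag. Hemin would therefore underestimate interference from hemoglobin in bloody samples, and weak positives could be missed at a fixed cutoff time. Whether globin itself or protein-bound heme is responsible would require an apoglobin comparison.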